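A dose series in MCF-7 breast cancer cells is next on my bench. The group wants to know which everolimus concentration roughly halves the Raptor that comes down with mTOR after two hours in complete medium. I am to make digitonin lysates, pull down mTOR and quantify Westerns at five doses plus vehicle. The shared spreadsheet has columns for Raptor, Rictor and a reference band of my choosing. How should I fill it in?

The Raptor signal in each lane will depend both on the dose and on how much mTOR that tube happens to capture. My reference has to track capture alone.

Rictor might look suitable because it belongs to the other complex. Yet in starved, refed 3T3 cells lysed in digitonin, everolimus reduces its recovery along with Raptor's, even though phospho-AKT S473 is spared. I don't know that MCF-7 cells do the same. If they do, dividing by Rictor would flatten my curve and lead me to choose too high a dose.

Probing for mTOR costs little, so that will be my reference. At each dose I will calculate Raptor / precipitated mTOR and divide by the vehicle value, then do likewise for Rictor. The inputs get all three antibodies, plus phospho-S6 and phospho-AKT S473 for signaling.

My answer won't depend on Rictor staying bound, so I need no separate experiment on that. I will plot mTOR-normalized Raptor against dose and pick the concentration that brings it nearest to half of vehicle.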